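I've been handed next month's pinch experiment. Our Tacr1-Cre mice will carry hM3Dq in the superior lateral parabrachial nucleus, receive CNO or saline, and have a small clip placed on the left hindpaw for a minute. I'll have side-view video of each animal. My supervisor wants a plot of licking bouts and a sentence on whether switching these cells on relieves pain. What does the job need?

That plot alone would mislead us. Bouts during the pinch fall with either activation or silencing, but activated mice shake more and keep licking for minutes afterward. I need shaking seconds beside licking bouts and seconds, scored blind, and the camera must run past removal. I'll start with five minutes and tally that period separately. Extra shaking could mean more pain or a different defensive tactic, and these videos won't settle which. If bouts drop while shaking or later licking climbs, I'll write "heightened response" and make no claim of relief.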